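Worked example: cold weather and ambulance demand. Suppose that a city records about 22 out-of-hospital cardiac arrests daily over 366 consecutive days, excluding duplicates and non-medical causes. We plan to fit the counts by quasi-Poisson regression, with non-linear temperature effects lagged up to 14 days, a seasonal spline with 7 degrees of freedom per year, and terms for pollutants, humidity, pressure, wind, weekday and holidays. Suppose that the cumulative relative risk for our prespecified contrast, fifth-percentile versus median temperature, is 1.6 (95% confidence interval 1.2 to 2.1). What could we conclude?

The obvious reading is that cold is associated with more cardiac arrests. A day at the fifth percentile of temperature carries about 60% higher risk than a median day, accumulated over the following two weeks, with plausible values from 20% to 110% higher.

That interval assumes independent residuals. Quasi-Poisson fitting allows for extra variance, but if neighbouring days remained positively correlated, the interval would be too narrow. How much correlation would it take to matter? The log relative risk is 0.47 and its standard error is about 0.14, so the standard error would have to grow about 1.7-fold for the interval to reach 1. If correlation decays steadily with lag, that requires a residual correlation between successive days of roughly 0.5.

This is implausible for these counts. At 22 arrests daily, independent Poisson noise alone has a standard deviation of about 4.7, and it should dominate once season, weather and weekday have been modelled. One arrest does not cause another the next day. Even a residual correlation of 0.2 would widen the interval only to roughly 1.1 to 2.3, leaving the estimate essentially unchanged.

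The obvious reading therefore holds. In this city and year, cold was associated with a substantial rise in out-of-hospital arrests, best estimated at 60% though imprecise in size, which supports planning for more cardiac arrest calls during cold weather and the fortnight that follows.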